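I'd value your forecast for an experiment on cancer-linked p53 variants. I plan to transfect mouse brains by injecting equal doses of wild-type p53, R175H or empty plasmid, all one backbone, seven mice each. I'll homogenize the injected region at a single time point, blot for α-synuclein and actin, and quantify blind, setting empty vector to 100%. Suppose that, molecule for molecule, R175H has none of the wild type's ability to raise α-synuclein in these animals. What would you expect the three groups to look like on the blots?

Let's picture what goes into each lane. We have a minority of transfected cells mixed with many untransfected ones, all contributing their usual α-synuclein. Injection injury and plasmid exposure are shared with the empty vector group. If, purely for illustration, cells supplying 10% of the α-synuclein are transfected and wild-type p53 triples their level, the homogenate reads 120%.

Could unequal delivery or expression distort the comparison? With one backbone and equal doses, delivery differences should mostly add scatter between mice. Protein levels may well differ systematically, because wild-type p53 induces its own destroyer, Mdm2, while R175H does not and can accumulate. That would matter if the mutant kept some activity, since abundance could compensate for weakness. But we have supposed it has none, so even several times more protein gives no rise. Poor delivery could hide the wild-type effect only if that construct largely failed to express, which we have no particular reason to expect.

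We should also ask whether R175H could push α-synuclein below baseline, since it can form mixed tetramers with the mouse's own p53 and inhibit it. For a clear drop, we would need both widespread transfection and a large share of resting α-synuclein to depend on p53. Resting p53 activity in the brain is low, and plasmid delivery is patchy. Even if 30% of the expression in our transfected tenth were lost, the blot would read about 97%, which is well within ordinary blot variation.

We should therefore expect empty vector at 100%, wild type above it, and R175H at about 100%, probably indistinguishable from empty vector, with similar actin throughout. The size of the wild-type rise depends on transfection coverage and timing, and is likely to be modest after dilution by untransfected tissue.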